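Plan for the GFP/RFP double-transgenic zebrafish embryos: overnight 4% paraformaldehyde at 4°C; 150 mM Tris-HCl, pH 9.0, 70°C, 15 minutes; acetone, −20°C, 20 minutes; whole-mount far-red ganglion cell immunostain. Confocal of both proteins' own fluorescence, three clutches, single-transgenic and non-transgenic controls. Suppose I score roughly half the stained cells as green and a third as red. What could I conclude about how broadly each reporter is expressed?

Let's start with what has to survive. We are reading the proteins' own fluorescence, so their barrels must stay folded around the chromophores. If heating unfolded much of either protein, expressing cells would look negative and we would underestimate that reporter's reach.

How close are we to that? GFP and the common red proteins are unusually stable, with rapid loss of GFP fluorescence generally setting in at roughly the upper seventies Celsius or above. We are at 70°C for only 15 minutes, after crosslinking, and pH 9 is well tolerated by these proteins. Some dimming is possible, but changing a half or a third substantially would require many expressing cells to fall below detection. For ordinarily bright transgenic reporters that is unlikely, and seeing clear signal in both channels rules out wholesale destruction. Brief cold acetone after fixation is similarly unlikely to erase the signal, since the protein is anchored and we rehydrate before imaging.

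We should also ask whether our positives could be false, through fixation autofluorescence, bleed-through or green emission from the red protein. These would matter if they approached the scoring threshold, but the non-transgenic and single-transgenic embryos measure exactly those backgrounds, and the far-red stain is well separated from both reporters.

So we can take the counts at face value: about half of the immunostained ganglion cells detectably express GFP and about a third express RFP, at this stage and in the region imaged. Each reporter marks a subset, with the green one broader. As with any fluorescence count, very weak expressers may be missed, but we have no good reason to blame heating for the unlabelled majority or remainder. The two fractions alone do not tell us whether the subsets overlap, which we can score cell by cell in the same stacks, or how widely either reporter is expressed outside the stained population.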